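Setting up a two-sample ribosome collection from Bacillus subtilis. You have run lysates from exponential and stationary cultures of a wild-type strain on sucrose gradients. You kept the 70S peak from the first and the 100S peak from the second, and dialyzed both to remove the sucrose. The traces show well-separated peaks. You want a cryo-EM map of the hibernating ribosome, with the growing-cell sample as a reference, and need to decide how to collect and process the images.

The main risk is treating the 70S sample as dimer-free. B. subtilis has long-form hibernation promoting factor (HPF), which is itself a dimer. A ribosome carrying it can sediment at 70S and probably captures a vacant ribosome later through the spare binding domain. Your reference may therefore show abundant true 100S particles. Calling them background would distort the comparison and waste usable data.

1. Screen both samples after dialysis, and allow collection time for both as sources of dimers. Similar-looking grids need not mean that tubes were swapped.
2. Prepare any dimer-free reference from a strain lacking HPF or its C-terminal dimerization domain.
3. Count dimers (D) and monomers (M) by hand in some micrographs from each sample. The fraction of ribosomes in dimers is 2D/(2D+M). It applies to the grid and may differ from that in the cell.
4. Check automated picks against your annotations. A dimer has little mass at its center, so picks tend to land off center, and 2D and 3D classification may leave monomers in. If so, pick manually. Newer pickers, or finding partners among single-ribosome picks, need the same check.
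5. Look for a reproducible 30S–30S contact, which chance neighbors lack. Allow for conformations differing by tens of degrees.
6. Classify dimers from both samples together with their source labels. Pool them if the sources mix across classes.
7. Refine with a soft mask on one ribosome or subunit, because movement between the partners blurs a whole-dimer map.

The evidence for this behavior is limited to one species and protocol, and the step at which pairs form is unknown. To check your preparation, rerun the dialyzed 70S material on a gradient and test for HPF by immunoblot or mass spectrometry. A new 100S peak shows that dimers exist before freezing. Do not carry this expectation over to Escherichia coli, which uses ribosome modulation factor and short HPF.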